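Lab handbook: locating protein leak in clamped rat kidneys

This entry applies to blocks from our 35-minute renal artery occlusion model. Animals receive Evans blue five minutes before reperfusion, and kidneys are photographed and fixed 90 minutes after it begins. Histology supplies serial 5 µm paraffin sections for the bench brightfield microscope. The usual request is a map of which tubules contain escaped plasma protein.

Thin paraffin sections under brightfield are the catch here, because they can show blue blood yet no leaked dye.

1. Judge overall leak from the photographs, where escaped dye is visible.
2. Immunostain for albumin, since counting blue tubules can miss extensive leak.
3. Quench peroxidase and include antibody-free controls, because heme also produces brown signal.
4. Count luminal or diffuse cytoplasmic staining by zone. Vessels and small droplets stain normally, so exclude them.
5. Examine an adjacent unstained section, because blue red cells trace reperfusion. Compare its tubules too, as evidence for the discrepancy is sparse.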